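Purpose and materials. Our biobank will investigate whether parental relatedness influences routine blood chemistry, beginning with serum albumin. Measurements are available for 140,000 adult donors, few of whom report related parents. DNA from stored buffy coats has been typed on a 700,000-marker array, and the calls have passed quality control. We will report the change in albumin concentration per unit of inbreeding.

Planned analysis. The exposure will be F_ROH: summed autosomal runs of homozygosity exceeding 1.5 Mb, divided by 3,000 Mb. Within each ancestry, albumin will be regressed on this, age, sex and ten principal components.

F_UNI will be secondary. Causal recessives appear mostly rare, so its sensitivity to coincidental common-SNP homozygosity acts as measurement error, multiplying the slope by approximately var(F_ROH)/var(F_UNI). This shrinkage is greatest among outbred donors, however many we include. Because published support is mixed, a joint model will check whether F_ROH retains most of the association.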